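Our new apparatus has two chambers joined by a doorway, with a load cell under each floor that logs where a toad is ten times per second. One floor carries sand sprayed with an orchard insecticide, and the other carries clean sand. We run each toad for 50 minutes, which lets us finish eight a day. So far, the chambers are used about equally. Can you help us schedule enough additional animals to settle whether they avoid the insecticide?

Schedule one toad per apparatus for about 24 hours, with moist sand and a normal light cycle. Within 50 minutes a toad may not even cross the doorway, much less choose where to rest. Equal use now can precede marked avoidance, and extra animals would only narrow an interval that says nothing about later hours. Rapid logging cannot supply those hours either; four readings an hour throughout the day would tell you more.

Test each toad's treated-chamber percentage, as one observation, in a group comparison against 50%. The time needed in your apparatus is unknown, so lengthen sessions if cumulative occupancy keeps changing.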